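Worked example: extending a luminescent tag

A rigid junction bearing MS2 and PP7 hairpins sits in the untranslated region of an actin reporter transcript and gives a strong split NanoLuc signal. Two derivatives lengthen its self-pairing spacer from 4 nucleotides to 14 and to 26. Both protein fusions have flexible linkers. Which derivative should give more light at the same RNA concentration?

The longer one should. Calculate rotation as 33 degrees per added base pair, counting two nucleotides per pair and confirming this by folding the tag. The additions of 10 and 22 nucleotides give five and eleven pairs, or 165 and 363 degrees. A half turn can abolish signal even with flexible linkers, while a full turn restores orientation and loses only some light to distance. Counting every nucleotide as a helical step would wrongly favor the shorter derivative. Junction geometry makes these angles approximate, so measure neighboring lengths too.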